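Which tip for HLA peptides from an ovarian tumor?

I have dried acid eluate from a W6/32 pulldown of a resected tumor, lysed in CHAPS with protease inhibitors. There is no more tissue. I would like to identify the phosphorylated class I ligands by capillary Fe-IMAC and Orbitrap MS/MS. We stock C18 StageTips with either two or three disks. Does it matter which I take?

I would pack a hydrophilic interaction (HILIC) tip instead. With either disk count, hydrophilic ligands can wash through C18, while CHAPS and polymers bind, elute with your sample, and suppress its ionization. HILIC holds the peptides while much of that contamination washes away.

Your eluate may also contain enough DNA to block the IMAC capillary. First give it an hour at 37 °C with 5 U Benzonase in 100 µL of 20 mM Tris (pH 8), 2 mM MgCl₂, and dry it again. Digesting this late can leave histones behind.

Condition 10 µL of polyhydroxyethyl aspartamide resin and equilibrate it in 90% acetonitrile/20 mM ammonium formate (pH 3). Take up the peptides in 10 µL of 200 mM ammonium formate, add 90 µL acetonitrile, and load. Wash with 100 µL equilibration solvent, then collect two 100 µL elutions in 50% acetonitrile/0.2% acetic acid.

Before IMAC, dry thoroughly and esterify twice with anhydrous 3 M methanolic HCl in a hood. Stop each round at 15 minutes, since side products accumulate.

HILIC's advantage is thinly documented, so check recovery by spiking phosphopeptide standards beforehand.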